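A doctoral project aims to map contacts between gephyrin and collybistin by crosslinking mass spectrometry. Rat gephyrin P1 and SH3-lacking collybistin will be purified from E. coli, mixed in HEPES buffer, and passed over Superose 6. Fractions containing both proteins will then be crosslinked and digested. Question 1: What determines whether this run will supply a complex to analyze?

Gephyrin's size pools differ in their ability to assemble with this collybistin. In lipid-free buffer, the clean trimers yield no complex visible by size exclusion, although weak binding could escape the column. The higher oligomers, often thrown out as aggregate, do yield one. Pooling only trimers would leave no complex peak to crosslink.

Question 2: How should the sample be made?

Collect the species of about 1.2 MDa apparent mass apart from the 315 kDa trimers. Give 1.5 nmol of this gephyrin and 1.5 nmol of collybistin 30 minutes on ice in 90 µL, then separate at 4°C. Yield is greatest if you also include 1.5 nmol of Folch fraction I in dodecyl maltoside micelles, with 0.01% detergent in the column buffer. The same supplement allows trimers to assemble.

Question 3: Which fraction should be crosslinked?

The complex appears in the void, where aggregates also run. Inject each protein alone with the same additives, and deal with aggregation first if either gives a comparable void peak. Otherwise, verify both proteins on a gel and crosslink the void fraction from oligomers plus lipid.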